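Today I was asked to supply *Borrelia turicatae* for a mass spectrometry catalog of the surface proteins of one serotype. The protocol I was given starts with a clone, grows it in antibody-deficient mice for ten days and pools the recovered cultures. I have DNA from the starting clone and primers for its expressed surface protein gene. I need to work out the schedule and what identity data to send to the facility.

A clonal start will not guarantee one serotype, because switching needs no antibodies. With the related *B. hermsii*, I would expect most day-10 SCID cultures to be mixed. I should collect sooner, though the support for day 3 comes from that species in immunocompetent mice, so I will type a pilot time course.

For each culture, I will compare the expression-locus amplicon, its complete digest and its sequencing trace with the starting clone's. Extra bands or overlapping peaks will keep it out of the pool, even if its best match is correct.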